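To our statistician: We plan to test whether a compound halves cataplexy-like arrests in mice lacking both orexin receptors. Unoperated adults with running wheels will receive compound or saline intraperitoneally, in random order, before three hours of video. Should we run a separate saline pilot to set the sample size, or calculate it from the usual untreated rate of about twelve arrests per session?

Reply: Borrowing an untreated rate assumes that the control procedure leaves the outcome alone. If dosing itself did what the compound should do, the remaining difference would shrink and the study would be too small. That is a real danger with pontine cannulation and vehicle infusion, which can eliminate some 95% of arrests and leave fewer than one per session, too few for testing suppression.

Your injections are intraperitoneal, though, and these mice keep their usual rate after saline by that route. There should be plenty of arrests to reduce, so skip the separate pilot and calculate from twelve. Make the ordinary allowance for variation between sessions, space the treatments four or five days apart, and compare compound with saline within each mouse.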